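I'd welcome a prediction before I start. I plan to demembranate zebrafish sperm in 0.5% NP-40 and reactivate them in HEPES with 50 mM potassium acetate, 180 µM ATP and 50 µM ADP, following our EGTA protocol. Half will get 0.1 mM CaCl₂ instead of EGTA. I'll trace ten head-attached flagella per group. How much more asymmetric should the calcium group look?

You are taking a recipe that belongs to one condition and applying it to a second. Treatments can have different working ranges, so a setting that one tolerates may leave the other unable to perform. Nursery growers meet this with certain stony seeds: a combined pretreatment looks mediocre in closed dishes, yet beats the dish winner in watered soil.

Your equivalent of the dish is 180 µM ATP. Expect some beating in EGTA, but probably none in calcium, and so no waveform to measure. The moving controls would seem to vindicate the medium, and you might report that calcium alone arrests the flagellum.

In these sperm, ATP buys speed at the expense of the number reactivated, and the cost is steepest in calcium. At your concentration, nominally pCa 4, 50 µM ATP supports beating, 100 µM starts fewer cells, and 150–200 µM can start none. The mechanism is unknown, and the cutoff may move with the buffer.

Run 50, 100, 150 and 200 µM in both solutions, keeping your ADP, which narrows the spread of frequencies. Count beating cells, take the level that does best in calcium, and give it to both groups. You should then see nearly symmetric beats in EGTA and slower, lopsided ones in calcium.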